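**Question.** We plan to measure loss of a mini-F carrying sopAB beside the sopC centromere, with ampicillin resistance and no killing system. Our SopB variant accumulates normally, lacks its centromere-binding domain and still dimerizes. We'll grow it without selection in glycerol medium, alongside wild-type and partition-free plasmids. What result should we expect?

**Best answer.** You're reading a protein defect through a downstream outcome, and those can stay normal when leftover activity is enough for the job. Indeed, SopB mutants with severalfold weaker ATPase stimulation look nearly wild type when encoded beside their centromere, for reasons still unclear.

That concealment requires a system that still partly works. Your variant has no centromere-binding domain, so it can't assemble the partition complex at sopC, wherever its gene sits. Expect loss at roughly the partition-free rate.

Go ahead with the single plasmid. Plate at the start and at intervals, determine the plasmid-bearing fraction F, and calculate loss per generation over n generations as 1 − (Fₙ/F₀)^(1/n). Take samples early, because 5% loss halves that fraction in about fourteen generations, and report the rate beside your two controls.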